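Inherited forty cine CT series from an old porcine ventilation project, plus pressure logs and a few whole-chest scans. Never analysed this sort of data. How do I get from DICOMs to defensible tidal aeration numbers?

Turn each series into a curve of lung density against time, then measure the swing per breath. Take one good series all the way through before batching, using 3D Slicer for viewing and Python with pydicom for the numbers.

1. Inventory the headers for slice position, thickness, kernel, frame interval and contrast use, and match each series to its animal and ventilator settings.
2. Sort by acquisition time and apply the rescale slope and intercept. Air should read near -1000 HU and unenhanced blood around 40.
3. Segment the lung in every frame, excluding heart, diaphragm and large vessels. Thresholding alone drops collapsed lung, so correct the dependent border by hand.
4. Calculate mean HU and gas fraction, which is approximately -HU/1000. Report the usual compartments too: hyperinflated below -900, normal from -900 to -500, poorly aerated from -500 to -100, and nonaerated from -100 to +100.
5. Align the pressure logs, checking against chest movement because the clocks may disagree. If they won't align, take phase from lung area.
6. Average the difference between end inspiration and end expiration over complete breaths, treating the animal as your statistical unit.

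The main weakness is that lung slides through a fixed slice, so report your numbers as fixed-plane measurements. Between a pig's heart and diaphragm, inspiration tends to bring in denser lung from nearer the hila, so the density fall is probably conservative. This may not hold everywhere, so check that density rises cranially across neighbouring slices, ideally in the cine.

Separately, use the whole-chest scans to check how representative the slice is. Fix exclusion rules before comparing conditions, and have someone blindly resegment about five series.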